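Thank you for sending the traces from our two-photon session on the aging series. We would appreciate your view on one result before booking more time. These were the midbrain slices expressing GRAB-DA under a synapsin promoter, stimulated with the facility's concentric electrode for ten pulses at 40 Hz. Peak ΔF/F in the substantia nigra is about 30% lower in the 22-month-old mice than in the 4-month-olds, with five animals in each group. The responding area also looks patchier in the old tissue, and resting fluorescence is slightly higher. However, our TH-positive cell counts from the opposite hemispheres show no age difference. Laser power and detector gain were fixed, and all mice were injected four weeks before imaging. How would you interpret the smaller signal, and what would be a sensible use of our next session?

I wouldn't yet interpret this as reduced dopamine release. Patchier responses with brighter resting tissue suggest uneven sensor expression plus lipofuscin, whose autofluorescence inflates F and lowers ΔF/F. However, background alone would need to raise F by about 43% to explain your result, so a slight rise accounts for only part of it unless sensor expression is also lower. A real decline remains possible, since release can fall without cell loss.

Before booking, compare absolute ΔF between ages, mask bright unresponsive granules, and reanalyze matched regions with the animal as the unit. Staining spare injected tissue for GFP with a far-red secondary and a lipofuscin quencher would show whether the patches follow expression.

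I'd use the next session for calibration, interleaving ages at the same depth and electrode distance. Collect a red channel to identify lipofuscin, which emits broadly. Record a stimulus intensity series with your usual train, then finish each slice with saturating dopamine, around 100 µM, freshly made with ascorbate and with 10 µM nomifensine to limit uptake.

Express evoked ΔF as a fraction of that maximum in each region. If the age difference disappears, it was probably expression or background. If it persists across intensities, reduced release becomes the best explanation and merits a larger cohort. In that cohort, check for a contribution from norepinephrine axons, which the electrode also recruits and whose transmitter the sensor may detect, though their share is probably small. Suppress them with the α2 agonist UK14,304 at 1 µM, confirm reversal with 1 µM idazoxan, and compare the drug-resistant signals between ages.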